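Skimming the metabolite profile of a mould grown on rich agar, I would have marked several compounds as independent of the regulator LaeA, since the mutant still makes them. I'd have been wrong. On leaner agar they require it, and the rich medium may simply open another way to make them.

I could have misread the rat work too. Switching on spinal astrocytes heightens touch sensitivity in males dosed awake, but dosing under anesthesia can erase the effect, probably by removing the touch and movement that must accompany it. The mechanisms differ, but each time a sheltered subject makes an influential factor seem unimportant.

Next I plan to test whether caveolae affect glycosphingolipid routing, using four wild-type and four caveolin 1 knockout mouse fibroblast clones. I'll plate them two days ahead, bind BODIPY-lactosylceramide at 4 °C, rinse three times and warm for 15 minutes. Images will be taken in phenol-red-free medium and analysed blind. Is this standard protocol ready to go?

My cells are sheltered as well. Rinsing cuts off the lipid supply, much as anesthesia cuts off sensation, and other uptake routes probably cover for the slow caveolae, as the supposed bypass covers for LaeA. All eight clones could agree, and I would write off caveolae without having taxed them.

Neither story tells me what challenge to use. For these fibroblasts it is prolonged lipid excess, after which knockouts can lose the perinuclear pool and collect probe in lysosomes, although they look normal after brief uptake. Whether dose or time matters more is unresolved.

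So I'll add dishes that stay in 5 µM albumin-complexed probe for 3 hours at 37 °C, followed by a 1-hour probe-free chase with LysoTracker near the end. Because other labs report conflicting outcomes, I'll check that any rise in lysosomal signal recurs across my knockout clones. The original 15-minute dishes will stay as controls, in which the genotypes should be alike.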